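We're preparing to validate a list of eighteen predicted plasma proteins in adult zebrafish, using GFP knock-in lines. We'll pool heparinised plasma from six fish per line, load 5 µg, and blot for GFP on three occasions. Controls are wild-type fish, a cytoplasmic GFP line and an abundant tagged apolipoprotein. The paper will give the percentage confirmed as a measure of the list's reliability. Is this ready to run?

One thing catches my eye: the blot will sit in judgement on the list, yet its own performance is checked only against a very conspicuous target. A confirming method that sees just some true cases puts a ceiling on the confirmation rate, however good the original predictions are.

Your controls cover background, leakage and outright technical failure, but none locates that ceiling. If it is low, you will publish too harsh a verdict on the list. In fly larval hemolymph, limited evidence indicates that similar blots can miss half or more of circulating proteins, probably because fusions misfold, lose their tags or are too faint. I can only suspect the same in fish, and the fly figure shouldn't be borrowed as a correction.

So make one addition before starting. Find at least five independently established plasma proteins with comparable GFP knock-ins, ranging as widely as your candidates in abundance, size and processing. Bleed, load and score them identically, and retain any that fail to appear, because those supply your false-negative rate.

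Report the two detection rates together, with a 95% Wilson interval for the panel. If nearly all the known proteins show up, candidate blanks carry some weight. If only half do, about nine of eighteen is what a flawless list would give, though that validates none of the missing nine. In that case, call them inconclusive, however abundant their transcripts.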